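# Clearing FM4-64 during destaining

When you measure exocytosis by FM4-64 destaining, it is usual to assume that flowing dye-free saline removes the released dye fast enough. However, FM4-64 destains faster when the saline contains Captisol, a β-cyclodextrin dye scavenger. With Captisol present, FM2-10 destains no faster than FM4-64, despite leaving membranes much more readily. The evidence for the speed-up is a qualitative comparison of destaining curves.

This holds at 20 Hz and room temperature in cultured mouse hippocampal neurons, perfused at 0.2–0.5 ml/min in a roughly 35 μL chamber. Whether scavenger is needed at lower frequencies, at body temperature, with faster perfusion or in other preparations isn't established. Results differ between labs, so check the effect in your own setup.

With scavenger present, dye clearance does not limit destaining. Short 20 Hz trains remove dye at the same fractional rate as the first 20 s of long trains, and fractional destaining slows to a similar extent with both dyes during prolonged 1 Hz stimulation. The likely reason for slower destaining without scavenger is that FM4-64 lingers on fused membrane or is retrieved with it. Captisol could instead speed release itself, which matching dyes would not reveal, so the steps below test for both.

1. Keep 1 mM Captisol flowing throughout destaining, as well as during the wash. At 20 Hz, this brings FM4-64 up to the rate of FM2-10 with Captisol. If you use Advasep-7 instead, start at 1 mM. It is workable, although its equivalence to Captisol isn't established, so judge it by the same checks.

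2. Start checking clearance by comparing FM4-64, loaded at 15 μM, with FM2-10, loaded at 100 μM and imaged through its own filter set. Clearance is working if FM2-10 destains no faster than FM4-64 with scavenger present.

3. Run both dyes without scavenger too, interleaving all four conditions at your working frequency and temperature. Compare the fraction of dye lost per unit time.

Let that comparison decide your protocol. If FM2-10 stays faster with scavenger present, improve clearance before treating FM4-64 decay as exocytosis. If scavenger speeds both dyes, check release independently, for example with a pHluorin reporter. If all four conditions match, perfusion alone is enough and you can omit the scavenger. If scavenger brings FM4-64 up to an unchanged FM2-10 rate, keep it in every destaining run.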